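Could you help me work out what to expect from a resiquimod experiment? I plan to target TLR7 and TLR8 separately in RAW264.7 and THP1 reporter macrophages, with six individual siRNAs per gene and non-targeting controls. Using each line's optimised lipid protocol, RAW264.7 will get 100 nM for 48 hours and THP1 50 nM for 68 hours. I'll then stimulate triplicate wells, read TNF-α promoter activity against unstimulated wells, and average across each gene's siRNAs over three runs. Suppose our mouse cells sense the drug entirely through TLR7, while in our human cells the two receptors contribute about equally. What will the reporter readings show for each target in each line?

Each knockdown is compared with non-targeting siRNA in the same line, so differences in lipid, dose, timing and reporter largely cancel. Sequence-specific immune stimulation by an siRNA would not cancel, but it would have to affect several of the six sequences to distort the average substantially, and the unstimulated wells should help reveal it.

Unequal depletion of the two receptors also would not cancel. In RAW264.7 it cannot reverse the result, because removing an unused receptor has no effect however efficient the knockdown. In THP1, making two equal contributors look like a single one would require most siRNAs against one gene to fail. With six sequences and optimised delivery, a modest imbalance is much likelier, so small differences should not be read as receptor preference.

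In RAW264.7, TLR7 siRNAs should therefore strongly reduce resiquimod-induced TNF-α promoter activity, leaving a residual signal from incomplete knockdown, while TLR8 siRNAs should leave it near the non-targeting level. In THP1, either target should give a partial, broadly similar reduction. As a rough estimate, 70 to 80% loss of receptor function with additive signalling would leave 20 to 30% of the induced response after mouse TLR7 knockdown, and 60 to 65% after either human knockdown.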